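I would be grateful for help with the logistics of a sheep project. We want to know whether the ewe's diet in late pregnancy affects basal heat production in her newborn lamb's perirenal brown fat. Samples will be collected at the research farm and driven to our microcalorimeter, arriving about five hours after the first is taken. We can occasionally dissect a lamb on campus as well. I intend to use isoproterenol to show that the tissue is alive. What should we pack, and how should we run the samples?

Pack a portable incubator set to 37 °C and tubes of high-glucose DMEM containing GlutaMAX, HEPES and 1% BSA. A cool box is the obvious choice, but mouse brown and inguinal fat produce less basal heat after six hours on ice, while warm DMEM keeps most of it. Mouse brown fat loses around half even in iced BIOPS preservation solution and still responds strongly to isoproterenol, so your viability test cannot certify the baseline.

How far this carries over to lambs is unsettled, so begin with a campus day. Split one animal's fat between warm medium and ice for the full farm-to-loading time. Run both alongside fresh fat from a matched lamb, ideally its twin, with several pieces per condition. Include medium-only blanks, equilibrate for 30 minutes, stabilize for 15, and compare blank-subtracted basal heat per gram. A shortfall in the warm pieces would call for shorter collection rounds.

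I would expect warm and fresh tissue to agree. Once they do, immerse every weighed farm sample immediately, drive it back at 37 °C, and load on arrival.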